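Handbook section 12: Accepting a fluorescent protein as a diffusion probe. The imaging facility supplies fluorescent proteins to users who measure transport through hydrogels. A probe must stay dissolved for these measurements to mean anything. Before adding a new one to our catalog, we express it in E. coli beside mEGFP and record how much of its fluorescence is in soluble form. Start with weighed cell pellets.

The usual sonicate-and-spin test can pass poor probes, because sonication can scatter brightly fluorescent aggregates into the supernatant.

1. Rock cells in B-PER (4 mL/g) for 15 minutes at room temperature, without sonicating. Mild detergent should leave aggregates pelletable.
2. Centrifuge above 20,000 × g for 10 minutes to collect them.
3. Resuspend the pellet to the supernatant's volume, so readings are comparable.
4. Report the supernatant's share of their combined, background-subtracted fluorescence. Efficient mEGFP extraction confirms lysis.
5. Compare both lysis methods on a split culture, because experience differs between labs.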